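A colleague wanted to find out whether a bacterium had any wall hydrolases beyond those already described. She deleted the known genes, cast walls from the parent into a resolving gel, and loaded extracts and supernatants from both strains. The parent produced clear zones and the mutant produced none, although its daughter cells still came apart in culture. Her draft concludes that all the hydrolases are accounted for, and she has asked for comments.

Most people would first load more protein or borrow another strain's walls. Extra protein leaves the substrate just as resistant, and foreign walls may be digested even less. Clearing requires wall material to leave the gel, and a tightly cross-linked mesh probably survives the few cuts a minor enzyme makes. Continued cell separation is a reason to keep looking.

The most useful revision is to make the substrate from a poorly cross-linked derivative of her own strain, such as one lacking class A penicillin-binding proteins, if viable. She should confirm a raised ratio of muropeptide monomers to oligomers, then wash and autoclave exponential-phase cells. Half should be stripped with trichloroacetic acid and washed again, since losing wall polymers helps some enzymes and stops others. Each half goes into its own gel at about 0.2% weight/volume, with 72 hours of renaturation after the run.

Support for this approach comes from a single enzyme, so she should run identically treated parental cells alongside. Even if everything stays blank, the draft can claim only that no further activity was detected.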